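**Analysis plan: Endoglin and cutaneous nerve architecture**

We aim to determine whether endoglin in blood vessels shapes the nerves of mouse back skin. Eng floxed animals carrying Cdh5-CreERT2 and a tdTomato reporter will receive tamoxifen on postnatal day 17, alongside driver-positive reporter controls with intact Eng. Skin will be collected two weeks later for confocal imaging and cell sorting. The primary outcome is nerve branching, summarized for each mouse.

**Attribution rule.** Any difference will initially be assigned to Cdh5-expressing cells. Perineurial cells ensheathing nerves express VE-cadherin and recombine with this driver, so the primary comparison cannot isolate a vascular effect. Receptor loss in these cells can modify branching, but support is preliminary and does not cover Eng. Tests will therefore be two-sided.

**Extent of deletion.** We will search single optical sections of large bundles for tdTomato-positive, CD31-negative layers surrounding neurofilament. Eng expression and excision will be assayed in reporter-sorted populations, with perineurium defined as positive for Krt19, Slc2a1, Itgb4 and Perp and negative for Pecam1.

**Deciding between cell types.** Unless non-endothelial cells prove to lack or retain Eng expression, an endothelial conclusion will require replication with a driver confirmed to spare perineurium. A Krt19-CreERT cohort will test the alternative while leaving skin vessels intact. Blinded scorers will record branch points per labeled nerve structure in mutants and reporter controls matched for hair stage. Follicle morphology and cycling will be documented because this line also targets follicles. Recurrence of the phenotype will support perineurial involvement, whereas no change will be reported as unresolved, given sparse recombination.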